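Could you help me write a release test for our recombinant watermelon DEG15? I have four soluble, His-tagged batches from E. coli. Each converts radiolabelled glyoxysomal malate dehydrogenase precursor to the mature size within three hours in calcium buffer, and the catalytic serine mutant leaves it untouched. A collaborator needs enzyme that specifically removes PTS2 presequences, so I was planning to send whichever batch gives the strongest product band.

Hold the shipment until you have tested thiolase and glyoxysomal citrate synthase precursors. Malate dehydrogenase is cut correctly even by unrelated proteases, and by DEG15 working as a general protease. Your mutant shows whose activity you see, but cannot show that it is specific.

1. Translate both new precursors with radiolabel and clear aggregates at 50,000 × g for 20 minutes.
2. Use fresh enzyme checked on a gel, since it degrades even overnight at 4°C.
3. Combine 10 µL enzyme with 10 µL substrate. Incubate at 30°C for three hours and overnight, comparing 2 mM calcium plus calmodulin with 2.5 mM EDTA/EGTA.
4. Run buffer-only and mutant controls beside mature size markers.
5. Release a batch only if both precursors give discrete mature products missing from those controls.

These conditions are not proven to support native processing, so check them with plant-derived dimer if possible. All four batches may fail despite calcium and calmodulin. In that case, keep the standard and suggest that your collaborator work by complementing a deg15 knockout plant.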